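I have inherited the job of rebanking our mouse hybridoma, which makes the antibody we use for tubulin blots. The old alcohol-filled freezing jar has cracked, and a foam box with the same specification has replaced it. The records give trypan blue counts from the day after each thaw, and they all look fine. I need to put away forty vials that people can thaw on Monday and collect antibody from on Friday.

Those records describe the old jar. Two containers labelled 1 °C/min can be about threefold apart in cooling time, so my first task is to get a temperature trace from the new box.

I will put a probe rated for −80 °C in a vial holding our usual volume of freezing medium, fill the other slots and seal the lid around the wire. I will log every minute on four runs. Dividing 30 °C by the minutes taken from −10 to −40 °C gives the rate. If it is well above 1 °C/min, I will insulate further and repeat. Then I will keep the load, starting temperature and shelf fixed.

Another next-day count would not settle this, since a cell can exclude dye and still die days later. I will thaw pilot vials and compare dead fraction, cell number and antibody output with unfrozen culture at 24 and 96 hours. Late deaths, flat counts or little antibody would make me postpone banking. This concern rests on limited hydrogel evidence, so the pilot must show whether it applies to our hybridoma.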